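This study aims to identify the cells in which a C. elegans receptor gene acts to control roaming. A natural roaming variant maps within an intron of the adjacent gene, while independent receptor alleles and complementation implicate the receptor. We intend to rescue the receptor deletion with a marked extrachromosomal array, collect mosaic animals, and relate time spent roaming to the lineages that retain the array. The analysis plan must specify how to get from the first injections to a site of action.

Mosaic analysis requires an array that rescues, so we will establish one before interpreting any lineage. The mapped interval will not set the limits of the transgene, because mapping locates only sequences that differ between strains.

For exp-1 social behavior, two fosmids covering 70 kb rescue, whereas a compact tagged construct and each fosmid separately are ineffective. The pair differs in DNA amount and gene content as well as reach. Whether our receptor behaves similarly is something to test, in the following order.

1. We will begin with a compact genomic construct, since these rescue most mutants. If it restores roaming, we will go directly to step 7.
2. If it fails, we will retain the candidate and compare a single fosmid, containing the untagged receptor gene and mapped interval, with a wider overlapping pair.
3. We will match receptor gene dose, counting every clone that carries it, equalize total DNA with filler, and hold the marker constant. This is the essential control, since an unmatched pair could succeed merely by supplying more gene copies.
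4. We will measure roaming in at least three independent lines per mixture, alongside wild type and siblings without the array.
5. If the single fosmid rescues, we will adopt it. If only the pair rescues, we will conclude that its additional sequence matters, whether through regulation, genomic context or other genes. If neither rescues, we will report the test as inconclusive, rest the gene assignment on alleles and complementation, and postpone the mosaics.
6. Before using or trimming a pair, we will disrupt the receptor gene in every clone that carries it and require loss of rescue. Without this check, we could end up mapping where a neighboring gene acts.
7. Using the validated mixture with a cell-autonomous marker, we will confirm rescue, score the mosaics, and assign the site of action to the lineages in which array loss restores mutant behavior.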